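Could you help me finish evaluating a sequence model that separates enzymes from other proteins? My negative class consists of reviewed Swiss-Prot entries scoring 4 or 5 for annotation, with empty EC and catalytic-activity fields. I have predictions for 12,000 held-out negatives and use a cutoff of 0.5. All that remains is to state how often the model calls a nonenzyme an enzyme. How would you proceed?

Simply dividing flags by 12,000 could overstate that error, because even richly annotated entries sometimes record catalysis only in other fields.

First, without viewing predictions, sort every negative by its remaining annotations, checking for inhibitors, pseudoenzymes and noncatalytic subunits before trusting names. Explicit catalytic annotations, including Gene Ontology terms, mean enzyme. Suggestive names or families mean likely enzyme. A known noncatalytic role without catalytic evidence means nonenzyme. Everything else, including conflicts, is uncertain.

Next, compare mean probabilities and flag rates. Higher values in both enzyme groups implicate the labels. Publish the overall, nonenzyme, and nonenzyme-plus-uncertain rates together.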